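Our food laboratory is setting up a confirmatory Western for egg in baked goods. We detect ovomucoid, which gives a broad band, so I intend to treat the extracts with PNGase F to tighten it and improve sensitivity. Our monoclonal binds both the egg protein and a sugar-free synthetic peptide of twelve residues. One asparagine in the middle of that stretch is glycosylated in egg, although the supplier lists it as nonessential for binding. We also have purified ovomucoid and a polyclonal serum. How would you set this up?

The glycosylated asparagine in the middle of your epitope is what matters most. PNGase F will leave a negatively charged aspartate there, so digested ovomucoid will differ from the sugar-free peptide your antibody binds. A position can be nonessential and still disturb nearby contacts when it gains a charge. Your extra step could therefore make food containing egg test negative.

This kind of loss is thinly documented, its mechanism is unconfirmed, and some antibodies improve with digestion. Test yours before running products.

First, mark any other occupied sites in or next to the twelve residues. Unless the supplier has demonstrated binding after PNGase F, plan on little or no signal. On your expected blot, put a dashed box at the backbone mass, about 20 kDa, and label it as present but possibly undetected.

Second, prepare equal portions of purified ovomucoid with no enzyme, EndoH and PNGase F. EndoH leaves one sugar on an unchanged asparagine, so that sample may remain detectable. It spares complex glycans, however, and may give little shift or a smear.

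Third, stain one gel for total protein and probe duplicate blots with the monoclonal and the serum, whose many epitopes make it much less vulnerable. Run PNGase F alone too, so you can identify its band near 35 kDa.

Fourth, compare the three readouts. If the stain and serum show digested ovomucoid that the monoclonal misses, recognition has been lost. If neither blot shows it, examine transfer. If the stain also lacks it, look for losses during preparation.

Finally, if recognition is lost, use undigested extracts or validate another antibody. If it survives, confirm performance in spiked food before adopting the digest. Should your validation report need an explanation, order the peptide in its asparagine and aspartate forms and compare binding.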